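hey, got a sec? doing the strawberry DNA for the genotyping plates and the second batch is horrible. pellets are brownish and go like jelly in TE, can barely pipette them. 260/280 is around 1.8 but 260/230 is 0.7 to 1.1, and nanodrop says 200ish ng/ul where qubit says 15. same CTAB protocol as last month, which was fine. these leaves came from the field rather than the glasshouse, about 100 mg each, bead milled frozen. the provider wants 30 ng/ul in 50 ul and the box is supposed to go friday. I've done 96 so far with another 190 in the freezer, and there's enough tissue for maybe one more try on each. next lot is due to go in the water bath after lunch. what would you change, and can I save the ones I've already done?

That sounds like polysaccharide (the jelly) plus oxidised polyphenols (the brown), both typically worse in field leaves. Trust the Qubit, as the NanoDrop also counts RNA and contaminants. Hold this afternoon's lot in the freezer and try these changes on six to eight samples with tissue to spare:

- Use 40 to 50 mg of the youngest leaf, which may also buy you another attempt.
- Before lysis, wash the powder in 1 ml cold sorbitol buffer (0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40, fresh 1% mercaptoethanol). Spin at 5,000 g for five minutes, discard the liquid and repeat until it isn't slimy. This should help most.
- Use CTAB with 2 M NaCl, 2% PVP and fresh 2% mercaptoethanol, then do two chloroform extractions, all in the hood.
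- Precipitate with room temperature isopropanol for just ten minutes, wash twice in 70% ethanol and resuspend in 55 ul. Include RNase if you don't already.

If they pipette easily and reach 30 ng/ul by Qubit, with 260/230 around 1.8 or better, run the rest. Otherwise, try a plant kit with inhibitor removal.

Some of the 96 may be saveable, but check the volume first. You need 1.5 ug, and 15 ng/ul in 100 ul only just gives that before cleanup losses. Jelly pipettes badly, though, so warm a few to 55°C, dilute and repeat the Qubit. If there's comfortably more than 2 ug, bring them to 2 M NaCl, spin out any gunk and precipitate with two volumes of ethanol, which leaves much of the polysaccharide dissolved. If there's less, re-extract and keep the first prep to clean and pool.

Ring the provider today, as they may accept less DNA if it's clean, or a second shipment. With up to 286 extractions to go, I'd send the box a few days late before rushing the last of the tissue.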